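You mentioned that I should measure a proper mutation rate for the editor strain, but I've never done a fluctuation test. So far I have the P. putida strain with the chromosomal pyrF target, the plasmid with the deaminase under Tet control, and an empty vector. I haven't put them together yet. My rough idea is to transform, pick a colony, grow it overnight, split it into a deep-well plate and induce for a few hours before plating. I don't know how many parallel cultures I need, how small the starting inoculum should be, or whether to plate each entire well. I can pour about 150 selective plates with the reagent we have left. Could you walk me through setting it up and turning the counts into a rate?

First check that your editor switches off. An E. coli Tet cassette can be almost fully on in putida, creating mutants from transformation onwards. This varies between designs and labs, so test GFP in your exact cassette and backbone, with and without inducer, against empty vector. If it's always on, use a fresh transformant per well, plate a sample of each inoculum to exclude existing mutants, and treat empty vector as your only baseline.

Grow each well from a tiny inoculum with inducer present throughout. Splitting a dense overnight shares existing mutants between wells, and a short pulse doesn't give a clean rate per division.

Transform the plasmids separately, with uracil present and no inducer. Spend about 25 plates on a pilot, checking that your 5-FOA plus uracil agar stops the parent and finding a culture size that leaves some plates empty. A strong editor may need much smaller cultures or limiting carbon.

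Then run 36 wells each of induced editor, uninduced editor and induced empty vector, using 108 plates. Start with 100 to 1,000 cells in roughly 200 µL and grow to saturation at 30 °C. Wash out the inducer and plate each entire well. Dilute four extra wells per condition onto nonselective agar for the final cell number, N. Count at a fixed time, usually two to three days.

If 10 to 70% of plates are empty, mutations per culture, m, equals −ln(fraction empty), and the rate is m/N. Half empty with 10⁸ cells gives about 7 × 10⁻⁹ per division. For reporting, fit all counts, including jackpots, in rSalvador or bz-rates for confidence intervals. If counts are too high, plate a known fraction and enter that in the fit.

Finally, sequence pyrF from a dozen independent wells to confirm the expected edits.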